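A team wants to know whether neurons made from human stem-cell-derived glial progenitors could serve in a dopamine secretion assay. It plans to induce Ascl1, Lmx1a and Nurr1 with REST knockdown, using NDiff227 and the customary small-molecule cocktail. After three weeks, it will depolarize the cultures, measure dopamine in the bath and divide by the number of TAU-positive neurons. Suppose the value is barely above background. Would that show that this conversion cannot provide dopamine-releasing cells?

Let N be the neuron count, f the fraction positive for tyrosine hydroxylase (TH), and q the average dopamine released per TH-positive neuron. Taking those neurons as the source, total release is approximately D = N × f × q. The team's measure is therefore D/N = f × q, which can be tiny simply because f is tiny.

In the planned medium, f is only a few percent. A weak signal thus cannot show that the conversion is incapable of producing secreting cells.

Cocktail-free B27/Neurobasal leaves N similar but multiplies f roughly tenfold or more, to about one third by day 21, when the cultures do release dopamine on depolarization. The gain comes from changing the base and removing the cocktail together.

To obtain it, provide 2 µg/mL doxycycline from day 1 throughout. Beginning on day 3, feed Neurobasal with vitamin A-free B27 diluted 1:50, non-essential amino acids and L-glutamine each diluted 1:100, and penicillin-streptomycin diluted 1:500. Complete it with 2 ng/mL GDNF, 0.5 mM dibutyryl-cAMP, 2 µM LM22A4 and 10 ng/mL NT3.

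The team should measure release in these cultures on day 21, count TH and TAU in matched wells, and judge the assay on those readings.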